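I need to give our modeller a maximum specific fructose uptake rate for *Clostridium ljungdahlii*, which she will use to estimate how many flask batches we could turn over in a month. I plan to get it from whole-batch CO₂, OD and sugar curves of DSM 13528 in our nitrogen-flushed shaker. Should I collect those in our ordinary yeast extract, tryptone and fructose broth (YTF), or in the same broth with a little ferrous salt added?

Her model will treat my number as a property of the cells, so I need to think about what sets the rate. In ordinary YTF, this strain runs short of iron and its metabolic rate flattens with fructose still available. A fit across that curve would build the shortage into the uptake parameter and predict batches about twice as long as they need be. Tight replicates and complete sugar use would give me no warning, because the iron-limited cultures show both.

The supplemented broth is therefore the one I want. At 5 g/L fructose and 37°C, without pH control, 8 mg/L ammonium iron(II) sulfate hexahydrate gives the 20 µM iron(II) that gets rid of the plateau. Half that amount would leave part of it.

To check our ingredient lots, I'll divide one growing preculture between duplicate flasks with and without iron and track CO₂, OD, pH and fructose until they finish. I'll fit the supplemented curves that climb until the sugar runs out, and send her the parameter together with the amended recipe.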